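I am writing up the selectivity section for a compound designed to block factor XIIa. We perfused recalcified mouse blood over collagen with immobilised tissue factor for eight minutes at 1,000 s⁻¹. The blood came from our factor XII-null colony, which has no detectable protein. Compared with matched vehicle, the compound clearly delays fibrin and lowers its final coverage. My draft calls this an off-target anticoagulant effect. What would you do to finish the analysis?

Keep the off-target interpretation, and measure the concentration at which the effect begins. These mice have no factor XII, so the compound must be acting on something else.

With normal blood, I would hesitate. During brief runs at arterial shear, fibrin on immobilised tissue factor can stay partly XIIa-dependent, allowing a perfectly selective drug to reduce it. Not every group finds this, so test it with corn trypsin inhibitor before interpreting any wild-type runs. That explanation cannot apply when the target is missing.

Split each null blood pool between vehicle and a dilution series, keeping solvent and recalcification identical. Plot vehicle minus treated fibrin coverage against concentration, and report the baseline and time to first fibrin. Inspect platelet coverage too, since fewer platelets could mean less fibrin without direct protease inhibition. Then assay the compound against thrombin and factors Xa, VIIa, IXa and XIa.

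In the write-up, state how close the unwanted activity lies to your intended working concentration, and name a second target only if those assays identify one.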